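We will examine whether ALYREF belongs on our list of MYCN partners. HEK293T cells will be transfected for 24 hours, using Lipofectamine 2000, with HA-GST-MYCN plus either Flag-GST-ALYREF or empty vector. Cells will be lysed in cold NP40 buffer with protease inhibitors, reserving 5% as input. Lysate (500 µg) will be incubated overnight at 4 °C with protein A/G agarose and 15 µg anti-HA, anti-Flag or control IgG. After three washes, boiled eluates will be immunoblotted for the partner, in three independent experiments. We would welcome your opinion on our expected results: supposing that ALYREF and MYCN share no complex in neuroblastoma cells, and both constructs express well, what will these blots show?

I start with what the cells make: two abundant fusion proteins, both headed for the nucleus and both carrying GST. GST forms a stable dimer, and its subunits will pair regardless of what is fused to them. I therefore expect MYCN homodimers, ALYREF homodimers and mixed dimers. With equal expression and random pairing, roughly half of each protein could be in mixed dimers, while even a few percent would be visible beside a 5% input.

I also wonder whether overexpression in kidney-derived cells could bring the proteins together, perhaps on RNA or chromatin. That might add signal, but it is a less certain contribution than the dimerisation built into the constructs.

At lysis, some chromatin-bound protein stays in the pellet, but cold NP40 leaves the soluble GST dimers intact. Overnight, anti-HA captures the MYCN fusion with its attached ALYREF fusion, and anti-Flag does the reverse. The washes remove free protein and the other homodimer, leaving mixed dimers on the beads. Boiling then separates the subunits, so each runs at its expected fusion size with no sign of what joined them.

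Would the controls expose this? Control IgG captures neither tag, and the empty-vector sample has no ALYREF fusion to recover, so both should look reassuringly clean.

I expect convincing reciprocal co-immunoprecipitation in all three experiments, with Flag-GST-ALYREF in the HA pull-down and HA-GST-MYCN in the Flag pull-down, even though the native proteins share no complex. I would remake the constructs as HA-MYCN and Flag-ALYREF without GST. Testing the present MYCN construct against an unrelated nuclear Flag-GST fusion would reveal the artefact. Before listing ALYREF, I would want endogenous co-immunoprecipitation from neuroblastoma cells, with and without nuclease.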